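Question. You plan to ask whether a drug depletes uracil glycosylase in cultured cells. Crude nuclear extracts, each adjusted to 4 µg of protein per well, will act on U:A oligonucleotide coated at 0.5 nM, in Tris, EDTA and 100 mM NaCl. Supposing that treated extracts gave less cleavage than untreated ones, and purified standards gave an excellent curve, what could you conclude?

Model answer. Fewer cells after treatment would not itself explain the difference, because protein is equalised. However, the samples contain much that the standards lack, and accompanying substances can depress a reaction without disturbing its calibration. Thus the preservative thimerosal distorts a vaccine's antibody assay, possibly by damaging reagents, while a preservative-free standard escapes.

Here other nuclear proteins probably obstruct the substrate: apparent activity is weak and diminishes above approximately 0.5 µg per well. At eight times that load, a drug that increased DNA-binding proteins could mimic enzyme depletion, so depletion is not established.

The assay needs nonspecific competitor to make activity proportional to extract. I would include herring sperm DNA, at 1 µg/ml, in every sample and standard, dilute both extracts serially, and accept a loss of activity only if it persisted where activity per microgram was constant.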